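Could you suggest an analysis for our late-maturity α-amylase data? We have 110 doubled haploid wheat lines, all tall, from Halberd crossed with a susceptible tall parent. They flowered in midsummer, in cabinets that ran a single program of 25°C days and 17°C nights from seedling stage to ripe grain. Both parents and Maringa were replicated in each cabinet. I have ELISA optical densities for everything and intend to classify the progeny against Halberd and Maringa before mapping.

Tall wheats with resistant LMA-1 alleles on 7B normally read low when left unshocked, but they can turn positive if warm growth is interrupted by a cool shock. A threshold built on them then misses susceptible progeny, and cultivars such as Hartog and Janz, confirmed low in that run, should replace them. Your cabinets held one program throughout, so there was no such trigger. Keep your intended controls and proceed this way.

1. Check in each cabinet that the susceptible parent clearly exceeds Halberd and Maringa. Being tall, it should express without induction.
2. Convert the readings to logs and place the boundary three standard deviations above the mean of the Halberd and Maringa replicates.
3. Validate this customary boundary against your known lines, then classify the progeny and reassay borderline samples.
4. Carry both the classes and the continuous values into mapping.

You need no additional plants for this. The response to shock has not been consistent across laboratories, so pilot it on your standards if a later experiment includes one.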